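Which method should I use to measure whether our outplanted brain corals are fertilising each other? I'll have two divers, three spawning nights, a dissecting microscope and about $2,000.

I'd collect naturally spawned eggs just downcurrent of the outplants, score cleavage and genotype some larvae. Some brain corals can self, so counts alone give only an upper limit on crossing.

- On every night, record which colonies spawn and when. Keep bundles from a few colonies in separate jars of seawater collected before spawning to check for selfing.
- On the two likeliest nights, mark the surface slick with a lit drifter. Take three samples at about 15, 30 and 60 minutes after release, rinsing immediately on 100 micron mesh with sperm-free seawater so fertilisation doesn't continue in the jar.
- On the remaining night, cross different genotypes at about a million sperm per mL to check compatibility.
- Hold all samples at reef temperature and score 100 to 200 eggs each at three hours. Rescore at six, as selfing can be delayed.

Good crosses with poor field fertilisation point to spacing or timing. Poor crosses suggest clones, incompatibility or poor gametes, so check nursery records first.

If the slick is too thin to follow, moor mesh chambers near the surface, each holding one colony's eggs.

Save 36-hour larvae and adult tissue in 95% ethanol. Parentage testing matters most if wild colonies spawn nearby or fertilisation is only a few percent, which could all be selfing even with negative jars. Allow about $500 for gear and keep the rest for boat fuel and genotyping.

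Rehearse in daylight, and bring someone to sample from the boat while the divers watch colonies.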